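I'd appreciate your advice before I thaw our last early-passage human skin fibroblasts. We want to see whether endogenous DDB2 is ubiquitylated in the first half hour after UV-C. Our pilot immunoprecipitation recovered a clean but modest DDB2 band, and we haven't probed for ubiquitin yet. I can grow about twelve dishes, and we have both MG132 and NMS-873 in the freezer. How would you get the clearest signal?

Most people would pretreat with one of those drugs to trap conjugates. Either can instead suppress the response, probably by draining free ubiquitin, even while DDB2 accumulates on chromatin.

Spend your first dishes on inhibitor-free cells: unirradiated, then 5, 15 and 30 minutes after 30 J/m². Use denaturing lysis and nuclease, divide ubiquitin signal by recovered DDB2, and normalize to unirradiated cells. Experience varies among labs, so use the remaining dishes to check one-hour pretreatment against vehicle at your peak, with and without UV.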